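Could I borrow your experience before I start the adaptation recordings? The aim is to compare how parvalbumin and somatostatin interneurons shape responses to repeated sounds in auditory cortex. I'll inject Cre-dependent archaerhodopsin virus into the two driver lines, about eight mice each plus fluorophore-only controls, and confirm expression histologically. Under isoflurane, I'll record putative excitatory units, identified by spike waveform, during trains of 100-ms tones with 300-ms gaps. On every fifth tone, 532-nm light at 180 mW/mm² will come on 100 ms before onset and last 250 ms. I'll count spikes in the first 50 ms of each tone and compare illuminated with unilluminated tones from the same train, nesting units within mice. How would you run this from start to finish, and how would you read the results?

My first question is whether one pulse contaminates the next tone. The light ends 150 ms after tone onset, leaving 250 ms before the next counting window. Archaerhodopsin's current stops within milliseconds to tens of milliseconds, and rebound firing should largely be over by then. Its troublesome pH effects mainly arise with much longer illumination. Carryover would have to be a sizeable fraction of the direct effect to matter, which seems unlikely, and I can check by comparing the first and fourth tones after each pulse.

I also need to keep adaptation separate from illumination. The first tone is much stronger than later ones, so pooling it into the light-off baseline could hide disinhibition. Comparing matched positions, or using only the adapted plateau, removes that problem.

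I would inject both lines and their controls identically, allow roughly three weeks for expression, and record at comparable depths under steady isoflurane. After mapping tuning, I would choose tones that drive the units well and shift the five-tone light cycle between trains, so that first tones are sometimes illuminated. I would count the first 50 ms as planned, also measure pre-tone firing with and without light, and finish with histology. The model would include light, tone position and line, with units nested within mice and fluorophore controls accounting for light alone.

I expect the design to work, with suppression generally raising excitatory firing. A similar increase on first and adapted tones would indicate inhibition that is largely independent of repetition. An increase that grows with repetition would indicate that those interneurons contribute to adaptation. I would read absolute spike changes alongside ratios, since adding equal spikes makes adaptation look proportionally weaker. The main comparison is whether that dependence on repetition differs between the lines, because overall effect size also reflects how completely each population was suppressed.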